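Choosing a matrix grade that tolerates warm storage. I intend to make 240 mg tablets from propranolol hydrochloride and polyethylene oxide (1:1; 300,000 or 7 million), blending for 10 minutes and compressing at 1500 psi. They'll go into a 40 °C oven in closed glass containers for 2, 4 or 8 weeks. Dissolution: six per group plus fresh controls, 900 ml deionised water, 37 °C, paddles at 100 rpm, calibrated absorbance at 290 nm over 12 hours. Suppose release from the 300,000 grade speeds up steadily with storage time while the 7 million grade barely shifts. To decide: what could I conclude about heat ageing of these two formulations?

Let's start with water, since moisture could alter a swellable matrix. If we assume roughly 50 ml of headspace, room air supplies about 0.5 mg of water, against 120 mg of polymer in each tablet. Even if one tablet absorbed it all, that is only 0.4% of its polymer mass. Closed glass admits little more, and polyethylene oxide takes up substantial water mainly at high humidity, so moisture is an unlikely explanation for a steady drift.

Next we can ask whether oxygen runs out and hides ageing. That headspace holds roughly 400 micromoles, while a 300,000 grade tablet contains roughly 0.4 micromoles of chains. One cut per chain would halve the average molecular weight, so there is ample oxygen for meaningful scission, even with several tablets. We are also well below the melting range of about 65 °C, making slow oxidation plausible. The 7 million grade could suffer cuts too, yet remain entangled enough to form a strong gel, with diffusion of the soluble drug controlling release. The shorter grade depends more on erosion and has less margin.

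Could the measurement flatten a difference? Complete release gives 120 mg in 900 ml, or 0.13 mg/ml, far below solubility. Absorbance would be roughly 2.5 to 3 in a 1 cm cell, so we dilute or use a short path to stay within calibration, as usual.

We can conclude that storage at 40 °C progressively weakens release control in the 300,000 formulation, while the 7 million formulation retains its release profile for eight weeks under these conditions. The 7 million grade is therefore the better choice for warm storage in closed containers, provided its profile suits the intended dosing. Oxidative chain scission is the likeliest cause of the drift, although we would need viscosity or molecular weight measurements to confirm that or to call the larger polymer chemically unchanged.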